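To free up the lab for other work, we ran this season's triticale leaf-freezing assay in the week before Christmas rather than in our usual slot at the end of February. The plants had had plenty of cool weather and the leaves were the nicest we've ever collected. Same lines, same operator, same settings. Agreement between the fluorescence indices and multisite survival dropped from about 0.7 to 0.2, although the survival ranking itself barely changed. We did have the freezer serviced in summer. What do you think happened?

My best bet is the sampling date. Triticale leaves tend to predict survival much better after weeks of natural frost than when freshly hardened, however nice they look. The reason is uncertain, but their photosynthetic membranes may need freezing episodes before their tolerance reflects that of the whole plant.

You can check this roughly with December's data. Across line means, reaction center density, trapping and electron transport (RC/CS, TRo/CS and ETo/CS) should all correlate negatively with dissipation (DIo/CS). Positive or mixed signs suggest you sampled too early. Compare with your earlier February runs.

Also look at the raw values, especially for your hardy and tender checks. If nearly everything is close to unfrozen values, the test was too mild, and if everything is near dead, it was too severe. A good, repeatable spread with a different ranking points to a real seasonal difference.

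The freezer comes second, since a service can change calibration or airflow. Run your usual programme with a full dummy load and independent thermocouples in several bags, and see whether December's scores follow shelf position or run. Seed the bags with ice as well, because uneven supercooling makes replicates disagree.

Then repeat with undamaged leaves in late February if you still can, even with only 15 to 20 contrasting lines, at the usual temperature and 3 °C either side. If agreement returns, keep that slot. Should December be unavoidable in future, calibrate its temperature separately, but that alone may not restore agreement, so confirm with whole-plant regrowth tests. Don't discard any lines on this run.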